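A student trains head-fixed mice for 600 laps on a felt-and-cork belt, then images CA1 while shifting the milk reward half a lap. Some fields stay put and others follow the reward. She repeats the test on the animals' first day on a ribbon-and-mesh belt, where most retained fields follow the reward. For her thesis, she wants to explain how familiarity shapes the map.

The ribbon belt is both unfamiliar and second in order.

1. Why does that matter? Goal referencing can take over in a second environment with the same task and outlast its newness, so her comparison cannot isolate familiarity.

2. What should she do? She should repeat the shift after 600 ribbon laps and compare with her original felt data. A restored mixture suggests novelty, while continued goal dominance suggests history.

3. Can she assume the outcome? No, the evidence is slim and laboratories differ for unexplained reasons, so she must measure it in her mice.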